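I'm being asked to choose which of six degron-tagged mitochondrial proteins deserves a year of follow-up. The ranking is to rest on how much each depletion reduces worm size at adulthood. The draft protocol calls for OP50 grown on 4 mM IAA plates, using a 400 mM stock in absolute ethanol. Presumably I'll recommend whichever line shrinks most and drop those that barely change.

First I must get the plates right, which means starting with 1 mM K-NAA, the water-soluble salt of naphthaleneacetic acid. I'll make it 250 mM in water and add 4 mL per liter once the agar is near 50°C. At the draft's dose, lawns fare worse with ethanol-dissolved IAA or NAA than with K-NAA. We could spend a year on whichever line copes worst with short rations.

I could also discard a good candidate by relying on K-NAA alone. The auxins sometimes give different phenotypes, and I can't assume that either is the better one. All six lines therefore get a size pilot on both, with untagged animals and solvent controls. That means plain agar for K-NAA and, for 1 mM IAA, 100% × 1/400 = 0.25% ethanol.

Any line needing 4 mM IAA gets a 1% ethanol control. I'd compare identically seeded plain, ethanol and IAA plates, then try equal helpings of concentrated OP50 to even out any difference.

I'll rank only effects measured with comparable food, and drop no candidate until I've seen it on both auxins.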